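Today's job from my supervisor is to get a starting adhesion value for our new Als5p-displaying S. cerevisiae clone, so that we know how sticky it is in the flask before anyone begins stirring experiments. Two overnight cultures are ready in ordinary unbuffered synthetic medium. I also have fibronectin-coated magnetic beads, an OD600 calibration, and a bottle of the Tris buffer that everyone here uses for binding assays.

Normally I'd spin the cells into Tris, but that would apply force before I had measured anything. Als5p binding can climb by something like 70 percent from one pellet, however gently I resuspend it. That estimate has a narrow basis, so I'll check our clone.

These cultures can go straight into the assay. I'll measure pH and density on spare aliquots and discard them. If pH needs controlling, I'll regrow with 50 mM MES at pH 5.5.

After a light swirl, I'll slowly transfer 1 mL per tube, add a bead for every ten cells, and shake at 170 rpm for seven minutes, since prolonged shaking also activates cells. Then I'll collect the beads, rinse once gently, release cells in 1 M NaOH for twenty minutes, and read the bead-free OD600.

Each culture gets three untouched tubes, three spun and resuspended in their own medium, and three spun and then vortexed. My supervisor gets the untouched value, and the spun-to-untouched ratio will show how much pelleting would have added.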